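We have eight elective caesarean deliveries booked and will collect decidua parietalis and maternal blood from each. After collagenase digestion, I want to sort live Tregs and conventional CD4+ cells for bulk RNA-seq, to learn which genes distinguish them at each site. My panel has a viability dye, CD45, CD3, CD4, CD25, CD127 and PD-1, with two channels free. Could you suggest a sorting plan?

Most people would start by gating CD25-high CD127-low cells in both tissues. However, some decidual Tregs express CD127, so you could end up sequencing an unrepresentative portion of them. Give one free channel to CD26, which is low on Tregs and present on most conventional cells.

1. Select live, single CD45+ CD3+ CD4+ cells from the decidua and display CD25 against CD26.
2. Draw the Treg gate around CD25-high CD26-low events, whatever their CD127 level.
3. Leave a gap beneath it and take CD25-low/intermediate events as conventional cells. Most should be CD26-positive.
4. Record PD-1 and CD127 without excluding any decidual cells on them. PD-1-high cells lacking FOXP3 are probably conventional effectors. Removing them leaves a mostly resting comparator, against which ordinary activation genes can look Treg-specific.
5. From blood, sort CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
6. Before committing the study samples, surface-stain an identically digested spare aliquot from several donors, then fix it and stain for FOXP3 and Helios. Overlay the double-positive cells on the CD25/CD26 and CD25/CD127 plots.
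7. Count the double-positive cells inside each candidate gate. Divide by all cells in that gate for purity, and by all double-positive CD4+ cells for recovery. Set boundaries using both, since a very clean gate can still miss many Tregs.
8. Repeat the intracellular stain on a little of both sorted fractions. Treat the Treg tube as an enrichment, and allow for transcripts from other cells, perhaps a fifth of the tube, in your analysis.

This approach rests on few donors, and results elsewhere are mixed, so let step 7 tell you whether CD26 helps in your hands. The effector interpretation comes from expression data, and suppression by decidual cells sorted this way remains untested. Repeat the checks if you change the digestion.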